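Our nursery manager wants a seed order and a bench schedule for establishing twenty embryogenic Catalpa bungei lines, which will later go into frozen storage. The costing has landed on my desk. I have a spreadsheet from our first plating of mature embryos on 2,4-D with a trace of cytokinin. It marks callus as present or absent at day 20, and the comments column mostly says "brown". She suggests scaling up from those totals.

I can't budget from those totals, because that brown callus will probably die. I'll cost induction on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, keeping the green, compact callus. The schedule must then allow for cytokinin-rich DKW medium and a return to MS, where embryogenic tissue finally develops. Assuming roughly a half, a half and a sixth pass the successive stages, twenty lines need about 500 explants before any safety margin. Those rates are uncertain for our seed, so I'll take a small batch through before ordering everything.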